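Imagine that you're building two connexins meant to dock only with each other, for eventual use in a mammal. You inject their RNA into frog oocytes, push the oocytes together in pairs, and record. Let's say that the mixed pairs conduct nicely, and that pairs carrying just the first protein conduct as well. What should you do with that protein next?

Test it against itself in mammalian cells, at doses running through and above the expression you intend to use. You'll be tempted to start mutating, but a connexin can self-couple in oocytes and show no sign of it in mammalian cells or animals. We have only one variant and one batch of oocytes behind that statement, so let your own measurement decide.

Transfect one HEK293FT population with a green-tagged version and another with a far-red version, starting at 250 nanograms of DNA. After 16 to 18 hours, plate them together, overconfluent, on fibronectin for 20 to 24 hours. Look for protein at the membrane, because failed trafficking gives negatives too.

Now run flow cytometry, exclude doublets, and take dual-labelled cells as a percentage of all labelled cells. Use six replicates. Test self, partner, Cx36, Cx43 and your tissue's other connexins. Incompatible pairs should give around one to three percent. If your wild-type or partner positives fail, fix trafficking or the assay. If self-scores exceed background, try limiting expression.

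If they stay at background, patch about ten pairs per condition in Cx43/Cx45 double knockouts, with Cx36 as a positive. Label and select pairs identically in all transfected groups. Choosing doubly labelled pairs only for the partners would exaggerate selectivity.

Hold both cells at minus 45 millivolts. Step one from minus 160 to plus 70, for 200 milliseconds each time, record the other, and swap. Average the two baseline-subtracted currents over the last 50 milliseconds at plus 70, and count over 100 picoamps as coupling. About a fifth of untransfected knockout pairs couple anyway, so compare currents against them, using one-tailed rank-sum tests with false discovery rate correction.

Finally, express each variant on both sides of your circuit, alongside untreated and intended-pair animals. Redesign if mammalian self-coupling persists at the expression you need. If only the intended pair couples and alters the circuit, use it within the range you tested.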